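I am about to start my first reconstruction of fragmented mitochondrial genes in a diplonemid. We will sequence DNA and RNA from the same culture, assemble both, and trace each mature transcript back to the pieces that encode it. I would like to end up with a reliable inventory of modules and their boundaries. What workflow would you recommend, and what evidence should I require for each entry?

The key rule is to look in the neighbours' genomic flanks before creating a module for any unmatched stretch. Some diplonemid transcripts are densely edited from A to I and from C to U, often around junctions, and standard alignment scores these edits as errors. In Hemistasia phaeocysticola cox1, some seeming mini-modules fit an adjoining flank, and the leading explanation is that they are edited ends of ordinary modules. In other genes and species, each gap needs its own test.

Begin with a normal alignment. If it covers a transcript completely except for appended uridines and the poly(A) tail, accept that map.

At each remaining gap, orient both neighbouring loci like the transcript. Extend the upstream alignment forwards and the downstream alignment backwards. Accept G in the cDNA over genomic A, T over genomic C, and any known DNA variant. Allow as many as about 50 extra Ts for uridines added to the upstream module.

Next, put many shuffled versions of each flank through the identical procedure to see what chance alone achieves. Where a real flank stands clearly above them, make extension your working annotation. Consult the DNA reads before calling any difference an edit, since it must not be a genomic variant.

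Where neither flank stands out, hold the stretch as unassigned and search all contigs and raw DNA reads just as permissively. A long stretch that fits neither side calls for a hunt for a missing module, perhaps on an unsampled chromosome.

Never place a stretch of a few nucleotides by alignment alone. A mistaken merger loses a module and adds false edits. Inspect the neighbours' unspliced precursors, where edited copies between module body and untrimmed flank support extension. A lack of them is uninformative, as editing could follow trimming.

Finally, give a stretch its own entry when it maps uniquely to a separate locus and has its own precursor.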